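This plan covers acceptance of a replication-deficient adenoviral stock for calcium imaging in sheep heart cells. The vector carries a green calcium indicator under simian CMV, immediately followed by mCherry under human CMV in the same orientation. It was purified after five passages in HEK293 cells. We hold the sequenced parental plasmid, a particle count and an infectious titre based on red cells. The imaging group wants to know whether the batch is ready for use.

The usual approach accepts a batch on its plasmid sequence and titre, but both can look normal when most genomes have lost the indicator. Human and simian CMV can recombine during vector growth despite sharing only about 61% identity. The gene between them can almost vanish in three passages, leaving a vector that still grows and makes cells red. We will therefore treat intact genomes as a possible small minority until these steps are complete.

1. We will map the predicted deletion product, with one hybrid promoter driving mCherry.

2. We will select digests that separate this product from the full genome, including one that releases the indicator gene as its own fragment.

3. We will extract DNA from the purified fifth-passage stock and digest it beside the parental plasmid. New bands, or an indicator band weakened relative to backbone bands, will point to deletion.

4. We will measure indicator and backbone copies in both samples by digital PCR, using an indicator assay that does not detect mCherry. The retained fraction is (indicator/backbone in virus) divided by (indicator/backbone in plasmid). We will report it as an upper bound on intact genomes, since a short amplicon cannot establish that a whole cassette is sound.

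5. If the digests match and retention is close to one, we will accept this passage. If loss is substantial, we will rebuild with human CMV and the unrelated EF1α promoter, using different polyadenylation signals. Another CMV relative is not an acceptable replacement. A titrated mixture of two single-cassette vectors will serve if some cells may receive only one colour.

Evidence for this promoter pair is narrow and qualitative, so passage number cannot predict our loss, and no safe identity threshold is known. Any rebuilt vector will undergo the same tests.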